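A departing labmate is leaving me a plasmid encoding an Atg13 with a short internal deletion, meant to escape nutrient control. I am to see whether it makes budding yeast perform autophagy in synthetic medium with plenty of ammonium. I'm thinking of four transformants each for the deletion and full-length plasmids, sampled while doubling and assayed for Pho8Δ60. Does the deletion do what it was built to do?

If the deletion wins consistently in growing cells, I have my answer. If it barely differs, I don't, since constitutive autophagy can be nearly invisible to this assay during division.

So I'll weigh out hydroxyurea (HU) for a fresh 2 M stock. Each log-phase culture, reset to OD600 0.3, becomes three tubes: one with 200 mM HU, one left alone, and one without nitrogen. After four hours I'll read OD and activity, looking above all at deletion versus full length in HU.

My precedent is a single allele, Atg13-44A on a plasmid, where arrest gives a large signal and wild type stays at background. Slower dilution of active enzyme is the best guess at why. HU-induced autophagy in the mutant is also possible, so these numbers won't be labeled as normal flux.

Should full length rise too, I can't interpret the contrast. Should only the deletion rise, I'll move it into atg17Δ and atg19Δ, expecting bulk autophagy to vanish only in the former. I'll shelve the plasmid only if both stay flat while HU slows growth and the starved controls respond.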